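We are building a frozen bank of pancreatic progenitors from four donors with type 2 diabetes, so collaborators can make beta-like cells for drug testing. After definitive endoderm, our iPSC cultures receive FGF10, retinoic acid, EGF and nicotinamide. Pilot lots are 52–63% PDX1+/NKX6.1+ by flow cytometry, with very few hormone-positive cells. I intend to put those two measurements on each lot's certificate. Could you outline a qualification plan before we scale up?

Your recipe contains no BMP inhibitor. Under those conditions, the double-positive cells themselves can express CDX2 and other intestinal genes, and a lot meeting your specification may yield almost no beta-like cells. A scarcity of early hormone-positive cells offers no protection. I would qualify the lots this way.

1. At the end of stage 4, stain PDX1, NKX6.1 and CDX2 in one tube. Use definitive endoderm as the negative control.
2. Plot CDX2 against NKX6.1 and calculate the key number: CDX2+ share = triple-positive cells ÷ all PDX1+/NKX6.1+ cells. Do not substitute total CDX2, because productive lots can contain CDX2+ cells that mostly lack NKX6.1.
3. Prefer lots rich in progenitors that are largely CDX2-negative. There is no validated limit, so establish one for each donor against eventual C-peptide+/NKX6.1+ yield.
4. Where the share is high, try 50 ng/mL Noggin throughout stages 2–4. Require both reduced CDX2 and preserved PDX1/NKX6.1, which shorter courses may not deliver. Check every donor, since Noggin in stage 2 can reduce progenitor formation.
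5. Put each promising condition and your present recipe through the same endocrine induction. Read NEUROD1 and NKX2.2 after about three days, then confirm with C-peptide/NKX6.1.
6. Approve the banking recipe only on that endocrine output. Low CDX2 does not establish competence. For example, 100 nM LDN193189 confined to stage 2 can match sustained Noggin's stage 4 profile while leaving endocrine differentiation unimproved. Whether compound or timing explains this is unknown.

The evidence for the Noggin fix is thin, which makes your donor-by-donor comparison essential. CDX2 is a warning sign and has not been shown to cause failure, and some progenitors might respond better to other induction cues. Tell your collaborators to expect immature beta-like cells, and make no claim about performance after transplantation.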